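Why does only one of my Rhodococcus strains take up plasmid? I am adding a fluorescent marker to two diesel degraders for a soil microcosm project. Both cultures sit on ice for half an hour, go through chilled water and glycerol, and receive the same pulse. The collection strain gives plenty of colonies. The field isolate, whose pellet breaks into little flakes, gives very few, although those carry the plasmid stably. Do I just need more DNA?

Those flakes are the first thing I would chase. A cold preparation that suits one strain can make a close relative aggregate. Extra DNA may accomplish little if most cells are buried where it cannot reach them.

Try skipping the initial half hour on ice. Give the field isolate three water washes and one 10% glycerol wash, all at room temperature. Only the finished suspension goes on ice, and you should use it straight away.

This advice rests on thin evidence from Nocardia cholesterolicum, and clumping is a likely explanation rather than a proven one. To check it, carry half of the same culture through your chilled washes. Equalize the final densities and the chilling before the pulse, look at wet mounts, and electroporate both identically. Divide each colony count by the product of micrograms of DNA and fraction plated. Cells pulsed without DNA should give blank selective plates, and any advantage should hold up in fresh cultures.

Keep washing your collection strain cold as long as it stays dispersed and performs well.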